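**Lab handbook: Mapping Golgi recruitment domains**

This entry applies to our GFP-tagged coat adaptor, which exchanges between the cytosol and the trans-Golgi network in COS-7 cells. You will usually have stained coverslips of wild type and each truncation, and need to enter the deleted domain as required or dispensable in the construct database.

1. Image live at matched, near-endogenous expression before classifying anything. Fixation and permeabilization can hide severe defects by removing cytosolic protein, or erase real targeting.
2. Mask the Golgi using a separate marker, so constructs cannot define their own target.
3. Divide background-subtracted Golgi GFP by whole-cell GFP, using summed intensities, and compare with wild type. This counts the unbound pool.
4. Include every construct, because dispersed mutants on fixed coverslips do not validate normal-looking ones.
5. Repeat after processing. Experience varies between labs, so check what happens to ours.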